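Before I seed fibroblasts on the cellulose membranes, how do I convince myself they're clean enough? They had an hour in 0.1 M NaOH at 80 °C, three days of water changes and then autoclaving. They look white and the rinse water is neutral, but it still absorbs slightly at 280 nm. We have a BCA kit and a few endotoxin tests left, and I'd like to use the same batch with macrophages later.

They are probably close to ready for fibroblasts, but macrophages need an endotoxin check, since endotoxin survives autoclaving. The absorbance could be residual protein or medium components, so I would check in this order:

- Soak a piece in endotoxin-free water for 24 hours at 37 °C, then run A280 and BCA against water treated identically. Also put a small piece directly in BCA reagent. Strong purple suggests trapped protein, although cellulose can give slight colour itself.
- If clearly above background, repeat the alkali wash two or three times with fresh solution, rinse in endotoxin-free water and autoclave again.
- Soak a membrane in complete medium for 24 hours, then give that medium to fibroblasts for another 24. Aim for viability near the control, with below 70% counting as a failure.
- Spend the endotoxin tests last, on a water extract, a blank and a spiked extract. The usual device limit is 0.5 EU/mL, but aim below 0.1 for macrophages. Use a glucan blocker with LAL tests, because cellulose can give false positives.

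Extracts can miss bound endotoxin, so pilot the macrophages on a membrane and compare TNF with untreated and LPS controls. Do any rewashing on the whole batch now, so both experiments use the same material.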